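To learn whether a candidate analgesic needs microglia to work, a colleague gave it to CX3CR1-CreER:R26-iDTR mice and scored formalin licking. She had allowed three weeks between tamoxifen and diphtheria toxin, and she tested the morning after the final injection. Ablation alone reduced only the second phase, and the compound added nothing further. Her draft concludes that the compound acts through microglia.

Testing at peak depletion is customary, but it probably confounds two cell losses. Pain-promoting macrophages in the dorsal root ganglia remain toxin-sensitive after three weeks, so the compound might act through them instead. She should repeat the experiment three days after the last toxin injection, when their numbers have rebounded and spinal microglia are still scarce. Because that window has limited support, she must stain cord, ganglia and paw skin from the tested mice, expecting depletion only in the cord. An effect confined to phase two does not identify the missing cells.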